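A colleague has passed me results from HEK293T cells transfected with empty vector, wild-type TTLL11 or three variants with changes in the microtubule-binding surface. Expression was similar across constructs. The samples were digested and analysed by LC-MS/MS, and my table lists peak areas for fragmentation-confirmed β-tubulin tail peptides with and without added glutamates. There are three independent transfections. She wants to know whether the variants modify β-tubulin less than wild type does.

The natural first move is to calculate the modified share of the tail peptide and compare it across constructs. Is there any reason to distrust that here?

I would hesitate if these were polyE blots of the same cells. That antibody also picks up an unknown TTLL11 substrate between the two tubulin bands, and its signal survives mutations that impair microtubule binding. Counting it as tubulin hides part of the defect. My measurements, though, are assigned to β-tubulin by peptide mass and fragmentation. A different protein does not enter those numbers merely by migrating nearby on a gel, so I can proceed normally.

For each sample, I will divide the summed areas of the glutamylated forms by the summed areas of all forms of that peptide. Calling this share G, I will report (G_variant − G_empty)/(G_wild-type − G_empty) for each transfection, with the mean and spread. The forms may ionise differently, so I will describe the result as a relative index of modification.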